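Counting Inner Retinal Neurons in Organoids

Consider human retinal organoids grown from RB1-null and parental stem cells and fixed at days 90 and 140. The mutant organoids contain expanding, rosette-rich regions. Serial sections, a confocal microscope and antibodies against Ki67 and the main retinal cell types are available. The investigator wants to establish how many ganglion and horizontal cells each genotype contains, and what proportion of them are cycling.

Pairing a neuronal marker with Ki67 is unreliable here, because proliferating cone precursors also stain for the ganglion marker SNCG and the horizontal marker PROX1. Staining can therefore suggest that these neurons multiply even when their share is shrinking. A second neuronal marker may be affected too, and adjacent sections cannot identify individual cells. A cone-lineage marker must be read in the very cell being counted.

1. Stain each counting section for nuclei, Ki67, a cone marker and one lineage marker. Use SNCG or RBPMS for ganglion cells, and PROX1 or LHX1 for horizontal cells. RBPMS and LHX1 may be more specific, but need testing.

2. Test the cone marker on controls. RXRγ also labels some normal ganglion cells. If it removes control neurons, try CRX or OTX2, verifying that it labels the tumor cells.

3. Follow each cell through a z-stack, matching cytoplasm to nucleus. Classify lineage-positive cells as candidate neurons if cone-negative, or as cone-like if cone-positive. Score Ki67 in both classes.

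4. For each antibody and genotype, calculate contamination as double-positive cells divided by all lineage-positive cells. Prefer antibodies with low values.

5. Calculate the cycling fraction as Ki67-positive candidates divided by all candidates. Give numbers per organoid as well, because tumor growth dilutes percentages.

6. Record position as a warning sign. Normal ganglion cells are mostly basal, whereas the misleading cells concentrate apically.

7. Examine remaining cycling candidates with a panel containing VSX2, since progenitors also accumulate and can express PROX1.

8. Where possible, compare with single-cell RNA sequencing, removing doublets and annotating clusters from many genes. If the methods disagree, look for the staining markers in the proliferating cone cluster.

This procedure has not been benchmarked, and co-expression must be measured in each new material. A reduced neuron count could reflect either blocked differentiation or earlier death.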